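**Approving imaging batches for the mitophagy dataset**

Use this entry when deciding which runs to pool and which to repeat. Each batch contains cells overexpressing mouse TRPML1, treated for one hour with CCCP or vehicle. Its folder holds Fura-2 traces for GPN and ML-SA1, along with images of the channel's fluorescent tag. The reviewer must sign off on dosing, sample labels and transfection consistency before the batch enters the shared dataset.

1. Verify that each probe had its own sister coverslip in Ca²⁺-free solution with 1 mM EGTA. This excludes influx and depletion by an earlier probe.
2. Confirm that ML-SA1 was submaximal, because saturation can conceal enhancement.
3. Express each baseline-corrected CCCP peak as a fraction of its vehicle peak. Keep the probes separate, because GPN approximates content while ML-SA1 also depends on gating.
4. Do not reject a batch because GPN fell and ML-SA1 rose. Although this resembles swapped labels or uneven transfection, it is the expected pattern. Prolonged oxidant activation can make TRPML1 leak while sensitizing it enough to outweigh the lost calcium, even when overexpressed. Discarding these runs would remove the biological effect.
5. Retain technically sound batches in which both fell, since severe depletion can mask sensitization. If only ML-SA1 fell, check for reduced expression or inhibition.
6. Base exclusions on independent evidence, such as tag intensity or dosing records. Refer mechanistic doubts for whole-endolysosome patch clamp, which fixes luminal composition and so removes store content from the comparison.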